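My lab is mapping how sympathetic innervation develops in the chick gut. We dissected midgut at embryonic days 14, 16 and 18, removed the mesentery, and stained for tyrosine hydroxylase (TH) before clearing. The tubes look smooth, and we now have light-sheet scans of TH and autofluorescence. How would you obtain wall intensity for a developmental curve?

Begin by making rotatable 3D surface models from both channels, with stages concealed. A smooth tube may have been stripped of outer muscle and its myenteric plexus, which single images scarcely reveal, so uneven damage could distort your curve. Look all around for muscle edges bordering bare submucosa, and accept only regions retaining both the myenteric and submucosal plexuses in full.

Next, view TH and excise bundles approaching from outside. These intense remnants can survive mesentery removal and hide within an autofluorescence contour. Average the original TH signal over the wall you have kept.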